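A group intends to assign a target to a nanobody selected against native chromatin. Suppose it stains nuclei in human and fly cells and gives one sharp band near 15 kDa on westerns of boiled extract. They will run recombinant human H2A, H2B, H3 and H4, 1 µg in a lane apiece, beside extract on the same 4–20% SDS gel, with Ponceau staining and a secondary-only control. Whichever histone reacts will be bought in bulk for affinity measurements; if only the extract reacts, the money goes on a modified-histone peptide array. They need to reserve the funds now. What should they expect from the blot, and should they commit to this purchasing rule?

H2A and H2B are both close to 14 kDa, H3 is about 15 kDa and H4 about 11 kDa. On a 4–20% gel the first three run close together, so one sharp band need not mean one protein. Histones are also abundant and roughly equimolar. A typical extract lane delivers perhaps a hundred nanograms or more of each to a narrow strip of membrane, where H2A and H2B can overlap. As SDS washes out during transfer and blocking, some may refold together, and a small refolded fraction could be enough for detection.

This matters because the nanobody was selected on native chromatin, where histones exist as pairs, and nanobodies often favour folded surfaces. The H2A–H2B acidic patch, for example, is exposed, built from both proteins and conserved between flies and humans. Reactivity after boiling makes a linear epitope plausible, but does not establish one. The extract lane supplies a binding partner that every recombinant lane lacks.

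Too little antigen is an unlikely cause of failure, since 1 µg probably exceeds the amount of each histone in the extract. Ponceau will reveal poor transfer, the secondary-only control covers the detection reagent, and the recombinant sequences are from a species that stains. A single histone may well react, but they should be prepared for an extract-only result. That would fit either a modification or an epitope shared between two histones, and a peptide array would be useless for the latter.

They should reserve the money without committing to the rule, and add mixed lanes to the same gel: H2A with H2B, H3 with H4, and all four together. If one histone reacts alone about as strongly as in its mixture, they should buy it. If a mixture alone reacts, or reacts far more strongly, they should buy the corresponding folded complex or nucleosomes. If only extract reacts even then, the array becomes a reasonable purchase, although a variant or a non-histone target would remain possible.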